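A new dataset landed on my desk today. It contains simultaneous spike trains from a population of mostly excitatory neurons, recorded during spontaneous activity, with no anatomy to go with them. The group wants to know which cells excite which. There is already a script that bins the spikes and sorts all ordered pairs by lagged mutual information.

What would a high score tell me? The target might fire more after the source, or less, and pairs of the second kind are mostly unconnected. They could swamp my list. I'll plot score against lagged correlation and drop the negative branch, which may matter more than any background correction.

Before dropping anything, I need to ask whether timing is precise and delays vary. If so, I'll search lags in roughly 1 ms steps and judge the sign where each cross-correlation peaks, or I might reject true synapses. That pairing hasn't been validated, so it needs a simulation with known connections.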